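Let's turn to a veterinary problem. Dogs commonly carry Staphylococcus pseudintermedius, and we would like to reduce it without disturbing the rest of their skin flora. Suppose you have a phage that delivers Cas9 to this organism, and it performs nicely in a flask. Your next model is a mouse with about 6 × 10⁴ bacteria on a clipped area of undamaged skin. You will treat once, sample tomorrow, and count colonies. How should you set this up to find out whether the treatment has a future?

A colony count registers Cas9 killing only when the bacteria have built the enzyme themselves. A cell can bind your phage, take in its DNA, and still form a colony if it never expresses the payload. Even in a flask, the killing takes hours.

Now, how long does a little drop of buffer last on skin? It lasts about fifteen minutes. After that, the cells are probably too dry to express much. You can outnumber them five hundred to one and see nothing. So put your phage in a hydrogel and keep them wet.

First, find a sterile, water-based gel with nothing antimicrobial added, and make sure both phage and bacterium tolerate it.

Second, multiply the number of bacteria at treatment by the particles you want per cell. Sixty thousand times five hundred is thirty million. Divide by your stock volume, ten microliters, and you need 3 × 10⁹ per milliliter.

Third, stir those ten microliters gently into about forty of gel when you are nearly ready. Do likewise with a non-targeting phage and with no phage, because damp skin can change growth all by itself.

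Fourth, use a positive-displacement pipette to dose the anesthetized mouse, and cover the whole colonized area. Leave it glistening. The animal wakes up on its own, with no loose bedding, and then goes home.

Fifth, rehearse with a clock. Does the moisture last as long as killing took in the flask? If it doesn't, or the mice lick the gel off, apply more or put non-absorbent covers on everyone, and collect the bacteria from those covers as well.

Finally, average the log₁₀ counts and subtract targeting from non-targeting, always within one vehicle. If there's no difference, ask about water before you blame the dose or guide.

I should say that we're borrowing from slim evidence in Staphylococcus aureus, and gel might simply hold phage in place better. For this species, add both phages in buffer and see whether gel helps.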